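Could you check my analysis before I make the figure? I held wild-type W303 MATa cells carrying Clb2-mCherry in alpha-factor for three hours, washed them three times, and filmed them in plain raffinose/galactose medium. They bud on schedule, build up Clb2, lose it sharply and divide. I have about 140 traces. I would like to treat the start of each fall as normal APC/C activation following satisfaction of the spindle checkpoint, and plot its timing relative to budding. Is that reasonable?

Yes, go ahead. That reading becomes unsafe after washout of a microtubule poison such as nocodazole, when reattachment is slow and many cells start destroying Clb2 with Mad2 still on kinetochores. You washed out alpha-factor, which holds cells in G1 without depolymerizing microtubules, so the mitosis you filmed was unperturbed.

Average the background-subtracted signal over each mother and bud, smooth the trace, and mark where its sustained fall begins. Subtract the time of bud emergence and plot those intervals. You can interpret them as planned without adding a Mad2 reporter.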